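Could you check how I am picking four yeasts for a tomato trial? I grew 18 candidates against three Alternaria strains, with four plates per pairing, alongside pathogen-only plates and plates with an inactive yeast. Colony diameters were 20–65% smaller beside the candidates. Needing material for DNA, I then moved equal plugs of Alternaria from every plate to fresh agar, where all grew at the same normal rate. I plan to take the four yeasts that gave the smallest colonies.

A small colony arises when a neighbor either slows the fungus or kills it after some growth. Diameter cannot separate these outcomes, so a size ranking can miss killers, and you would normally replate the mycelium before choosing. Your DNA subcultures have already done that. Every plug grew normally, so the suppression was reversible and your plan is sound. Calculate inhibition as 100 × (C − T)/C, with C the diameter alone and T the diameter in coculture. Take the four yeasts that most consistently exceed the inactive one across all three strains.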